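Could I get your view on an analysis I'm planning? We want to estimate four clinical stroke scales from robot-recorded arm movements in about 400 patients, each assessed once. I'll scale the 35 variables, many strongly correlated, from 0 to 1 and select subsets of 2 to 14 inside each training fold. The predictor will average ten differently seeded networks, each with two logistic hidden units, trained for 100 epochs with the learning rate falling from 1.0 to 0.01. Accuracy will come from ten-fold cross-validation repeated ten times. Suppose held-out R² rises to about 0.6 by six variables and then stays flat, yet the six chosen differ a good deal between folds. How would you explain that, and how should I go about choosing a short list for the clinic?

I picture a patient working through the session: learning the handle, reaching repeatedly, then tiring. The same weakness and poor coordination shape speed, smoothness and accuracy throughout, so many variables report the same few impairments. Could fatigue distort the later tasks? Somewhat, but with a consistent protocol it wouldn't explain the changing selections, although I'd recheck any shortened session.

Could the selection be chasing noise? Each patient appears once and selection happens inside the training folds, so chance winners earn no held-out credit. Scaling on all patients would leak very little. Two hidden units might limit the plateau's height, but wouldn't make that accuracy spurious.

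I therefore read this as redundancy. About six variables capture what this model can use, and small sampling differences decide which of several near-equivalents wins. Much of the remaining variance probably reflects rating noise and deficits the robot doesn't see.

I'd cluster the correlated variables, count how often each cluster is selected for each scale, and take one representative from each consistently chosen cluster, favouring reliability, short testing time and feasibility for weak patients. Then I'd freeze that list of about six and confirm it in new patients, expecting an R² near 0.6 or slightly below.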